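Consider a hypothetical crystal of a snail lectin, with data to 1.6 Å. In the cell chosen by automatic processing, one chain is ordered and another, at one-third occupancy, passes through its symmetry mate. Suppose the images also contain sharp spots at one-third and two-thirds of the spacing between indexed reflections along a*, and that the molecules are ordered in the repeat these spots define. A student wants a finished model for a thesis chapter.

1. Which step matters most?

Reintegrate the images with a tripled, including the sharp extra spots. They are measurable superlattice reflections.

2. When would calculated reflections be useful instead?

They help when a one-third-occupancy chain overlaps its mate and no superlattice spots exist. Filling a temporary tripled cell's missing terms from the model then separates the densities. Here those terms can be measured, and the overlap comes from indexing on too small a cell.

3. How should the student finish?

Confirm the space group, place the chains at full occupancy, refine normally, and deposit in the larger cell.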